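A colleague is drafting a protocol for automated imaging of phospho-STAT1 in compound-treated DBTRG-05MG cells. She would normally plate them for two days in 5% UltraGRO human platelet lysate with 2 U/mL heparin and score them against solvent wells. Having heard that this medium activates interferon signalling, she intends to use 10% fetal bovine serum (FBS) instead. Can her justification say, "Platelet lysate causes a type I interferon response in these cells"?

That wording is a little too firm. She can say outright that the lysate and heparin medium raises STAT1, STAT2 and IRF3 phosphorylation in unstimulated cells, even at 2.5% lysate, so its solvent wells are no resting reference. An interferon response to the lysate is the leading explanation, though the heparin or the missing serum may play a part. FBS gives the lower baseline in each case. She should write "most likely triggers", check any lysate-grown stock against never-exposed cells, and image every well in 10% FBS without lysate or heparin.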